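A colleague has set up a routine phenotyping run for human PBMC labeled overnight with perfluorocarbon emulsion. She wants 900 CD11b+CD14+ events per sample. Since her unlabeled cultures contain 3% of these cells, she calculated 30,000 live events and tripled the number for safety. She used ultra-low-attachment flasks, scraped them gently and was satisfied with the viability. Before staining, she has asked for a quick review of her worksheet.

Raise the acquisition budget to 600,000 live events, and add a separate check of monocyte recovery. The figure comes from 900 / (0.03 × 0.05), because only 5–12% of the unlabeled frequency should be counted on after this treatment. Her 90,000 events could contain as few as 135 monocytes. Her careful harvest does not rule out a roughly tenfold fall, and a viability dye would not reveal it.

She should divide 600,000 by her viability and by her staining and gating retention to get the starting cell number, then stop acquisition at 900 monocytes.

For the recovery check, she should compare absolute monocyte numbers with an identically handled unlabeled culture. Staining a cold EDTA rinse of the used flasks will reveal monocytes that stayed attached, while CD33 with HLA-DR can find those whose CD14 has dimmed. The cause remains unsettled, and extra events will not correct any bias from physically lost cells.

The 0.05 is a tentative figure. Once she has paired cultures from several donors, she should substitute a value slightly below her worst labeled-to-unlabeled ratio.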